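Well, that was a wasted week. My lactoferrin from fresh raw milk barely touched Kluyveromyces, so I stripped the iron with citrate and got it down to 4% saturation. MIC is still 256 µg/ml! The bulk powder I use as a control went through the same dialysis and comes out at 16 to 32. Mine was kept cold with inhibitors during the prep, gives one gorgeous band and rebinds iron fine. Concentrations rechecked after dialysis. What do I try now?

Try digesting some of yours with pepsin. It sounds like healthy, intact lactoferrin, which can stay weak even when stripped of iron. The powder may owe its potency to fragments that your careful prep prevented. These can survive dialysis by being too large to escape or staying attached to the protein.

- Use 3% pepsin by weight at pH 3 and 37 °C for four hours. Heat at 80 °C for 15 minutes, neutralise, spin and assay beside undigested and enzyme-only controls. Don't dialyse, or you may lose the small peptides.
- Compare both preparations at 2 and 100 µg per lane on a reducing Tricine gel, looking for nicking and extra bands anywhere below the main one. One gorgeous band at normal loading can hide minor fragments.
- If digestion doesn't help, suspect different fragments or another milk protein in the powder. Fractionate it by cation exchange and send active fractions for mass spectrometry.

I'd stop stripping iron. Your week has largely ruled that out as the cause of the gap, and 256 may be the true MIC.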